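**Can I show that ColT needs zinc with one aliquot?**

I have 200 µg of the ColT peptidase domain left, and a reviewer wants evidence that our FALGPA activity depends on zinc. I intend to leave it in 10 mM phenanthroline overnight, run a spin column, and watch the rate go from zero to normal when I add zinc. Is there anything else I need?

**Best answer:** Switch to 10 mM EDTA, and bring calcium too. After a night in phenanthroline, this domain loses about half its activity and regains none with zinc, calcium or their combination.

Following overnight EDTA at 4 °C, desalt and compare four tubes: unsupplemented, 10 µM ZnCl₂, 10 mM CaCl₂, and both. Your reference is mock-treated protein with both metals. You won't start from zero, so look for roughly fourfold stimulation by the pair. Other people's experience is mixed, so try both chelators on a little protein before committing the rest.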